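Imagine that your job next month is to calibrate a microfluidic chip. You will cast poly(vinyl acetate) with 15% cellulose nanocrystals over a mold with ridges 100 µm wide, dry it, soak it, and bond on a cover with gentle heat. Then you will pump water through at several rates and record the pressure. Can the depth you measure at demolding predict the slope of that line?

With casting alone, it cannot. Only about a quarter to half of that depth survives soaking and bonding, so the pressure will be far higher than you calculate.

Add one step. While the dried film is still on its mold, sandwich both between PTFE sheets and press at 90 °C for an hour. Stamping a flat film under those conditions gives no usable channel. Your pressed channels will start out shallower than cast ones, but they keep their shape. So press first, bond second, and calibrate using the pressed dimensions.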